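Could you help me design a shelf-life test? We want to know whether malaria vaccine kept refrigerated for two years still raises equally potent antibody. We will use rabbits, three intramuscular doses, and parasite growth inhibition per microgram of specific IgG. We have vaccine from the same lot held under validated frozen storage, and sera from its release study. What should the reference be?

Your release sera represent a single occasion, and replicates cannot expose an influence that they all share. In vesicle fusion assays, for instance, repeats can agree while exchanging the fluorescent labels between the two vesicle populations changes the answer.

Here the shared influence is the rabbit cohort, which would change along with vaccine age. You could invent deterioration or miss it. Limited evidence puts shifts between identically vaccinated cohorts at two- to threefold, cause unknown, and they persist when old sera are retested.

Make the frozen vaccine your reference. Randomize one batch of rabbits among refrigerated vaccine, frozen vaccine and negative controls, all treated concurrently. Require the potency ratio's interval to fit within a preset margin. Run the release sera separately, checking first against their original results for drift, then against the frozen-vaccine group for a cohort shift.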